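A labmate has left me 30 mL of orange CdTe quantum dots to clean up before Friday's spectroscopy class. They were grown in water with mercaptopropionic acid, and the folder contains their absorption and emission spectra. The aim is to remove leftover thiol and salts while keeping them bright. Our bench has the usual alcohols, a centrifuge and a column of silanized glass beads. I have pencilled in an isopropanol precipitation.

These dots were grown in water, so there is no oil in the flask. That settles it, and I will precipitate them as planned.

I would worry about leading with a precipitant if I were trying to catch hydrophobic dots from octadecene on those beads. In that case the dots ride in an oil film, methanol preserves the film during loading, and loose agglomerates tend to wash through. My aqueous crude simply mixes with methanol. No second liquid phase could form to wet the beads, so the column can stay on the shelf.

I will try a small portion first, adding isopropanol until it stays turbid and then spinning it down. If the supernatant is still strongly fluorescent, I will add a little more and spin again. After decanting, I will redisperse the pellet in slightly basic water so that the ligands stay charged.

Comparing dilution-corrected exciton absorbance times volume before and after will give me the recovery. Provided that the quantum yield also holds up, I will process the rest identically.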